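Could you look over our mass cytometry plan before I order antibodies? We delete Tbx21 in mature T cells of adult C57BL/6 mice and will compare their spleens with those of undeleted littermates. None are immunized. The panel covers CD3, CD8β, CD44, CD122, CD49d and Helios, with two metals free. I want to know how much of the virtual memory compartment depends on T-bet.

Counting CD44hi CD122hi CD49dlo events is customary, but it includes Ly49+ regulatory CD8 cells, which apparently persist without T-bet and could hide much of your loss. Put anti-Ly49 clone 14B11 on a free metal and measure the positive fraction, f, within that gate for each mouse. Multiply the gate frequency by (1 − f) to obtain virtual memory frequency, and compare both subsets per spleen. Match ages, since the regulatory cells peak in midlife. Findings differ among laboratories, so confirm that your Ly49+ events are enriched for Helios in both genotypes.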